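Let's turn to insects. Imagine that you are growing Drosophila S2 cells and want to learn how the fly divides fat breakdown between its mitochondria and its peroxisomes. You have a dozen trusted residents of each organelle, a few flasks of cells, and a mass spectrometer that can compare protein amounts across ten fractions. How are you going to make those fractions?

You might say a gradient, since pellets are impure. But you only need different patterns. Break the cells gently, pellet in nine increasing steps, and keep the supernatant. Mitochondria can sediment distinctly earlier, probably because they're bigger. That can beat 8–18% iodixanol, though with mouse liver, pelleting and then denser iodixanol puts peroxisomes well below mitochondria. Your harder pairs may be peroxisomes and endoplasmic reticulum, reticulum and plasma membrane, and losizing lysosomes and mitochondria. We're extrapolating from one human line, and labs get differing results, so test your fly markers first.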